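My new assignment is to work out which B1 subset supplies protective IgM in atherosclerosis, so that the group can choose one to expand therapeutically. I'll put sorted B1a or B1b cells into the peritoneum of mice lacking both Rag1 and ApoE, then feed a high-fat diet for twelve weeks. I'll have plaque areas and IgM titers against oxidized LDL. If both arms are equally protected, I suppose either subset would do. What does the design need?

Equal protection would only implicate both subsets if the grafts stayed distinct. B1a recipients can come to carry B1b cells too in Rag1-deficient transfers. Findings vary by lab, so I need to look in this model.

I'll lavage every mouse at harvest, split B1 cells by CD5 and multiply each subset's fraction of live cells by the live count. If the composition matches the input, I'll compare arms. If it's mixed, final counts won't reveal ancestry or the IgM's source, so I'll report protection by preparation injected and postpone choosing a subset.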